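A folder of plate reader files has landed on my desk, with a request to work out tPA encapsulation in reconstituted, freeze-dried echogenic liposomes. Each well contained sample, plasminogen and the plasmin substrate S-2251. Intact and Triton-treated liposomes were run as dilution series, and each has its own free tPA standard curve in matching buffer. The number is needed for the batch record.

The essential step is to convert each reading to active tPA using its own standard curve, because Triton could alter either stage of this coupled reaction. I'll use only blank-corrected readings within the standards' range.

These liposomes do make me pause. With a small peptide that tPA cleaves directly, enclosed enzyme can contribute to the intact signal and pass for external enzyme. The proper readout then is the share of activity left after excess PAI-1, confirmed by its loss when lysis comes first.

Here, however, the color depends on tPA meeting plasminogen. That is a large protein, from which enclosed tPA is shielded, and S-2251 merely reports the plasmin formed. Intact wells therefore measure accessible enzyme and lysed wells measure the total, just as the usual comparison requires.

I'll go ahead with 100 × (lysed − intact)/lysed, using the calibrated concentrations. Since these preparations behave differently from lab to lab, I'll check that the dilutions agree, then enter the result as the percentage of active tPA enclosed, noting the assay used.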